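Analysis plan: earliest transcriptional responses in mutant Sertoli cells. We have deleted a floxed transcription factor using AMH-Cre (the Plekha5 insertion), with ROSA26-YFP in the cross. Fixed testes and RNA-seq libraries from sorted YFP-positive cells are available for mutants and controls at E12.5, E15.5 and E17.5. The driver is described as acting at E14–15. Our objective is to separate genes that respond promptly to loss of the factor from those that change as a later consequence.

The conventional analysis would treat E12.5 as pre-deletion and E15.5 as the immediate response. However, published deletion dates show only that recombination has happened by then. This driver can label essentially all Sertoli cells by E12.5, with protein disappearing about a day later, so E15.5 may already include secondary effects.

We will therefore establish timing before classifying genes.

1. We will stain E11.5 (sexed by PCR), E12.5, E13.5 and E14.5 gonads for YFP, the factor and GATA4, including Cre-positive reporter controls with wild-type target alleles.
2. For each embryo, we will calculate the fraction of Sertoli cells expressing YFP and the fraction of those lacking the factor. PCR on sorted cells will confirm excision.
3. We will sequence the first stage showing protein loss and the following day, calling genes that change then early responders, though not necessarily direct targets.

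Timing reports are mixed across laboratories, so our own series will determine these stages. E11.5 will count as preceding recombination only if it proves unlabeled.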